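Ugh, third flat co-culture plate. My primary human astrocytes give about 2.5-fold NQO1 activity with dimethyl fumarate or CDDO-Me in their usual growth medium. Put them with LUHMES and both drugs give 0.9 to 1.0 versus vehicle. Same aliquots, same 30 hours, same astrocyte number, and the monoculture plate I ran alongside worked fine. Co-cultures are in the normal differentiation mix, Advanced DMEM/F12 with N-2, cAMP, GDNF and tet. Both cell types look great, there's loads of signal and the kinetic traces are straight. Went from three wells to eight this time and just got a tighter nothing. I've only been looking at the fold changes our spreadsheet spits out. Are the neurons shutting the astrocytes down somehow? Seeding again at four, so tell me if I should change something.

I'd suspect the medium before the neurons. Before four, compare raw vehicle slopes between your plates.

1. Advanced DMEM/F12 medium, even without cAMP or GDNF, can raise astrocytic Nrf2 so far that these drugs add nothing. Fold changes hide this, and extra wells won't help. Try Neurobasal/B-27 first, or plain DMEM/F12 with N-2, confirming that LUHMES differentiate and induction returns.
2. LUHMES activity may swamp the response. If neurons alone read high, grow astrocytes on inserts and lyse them separately.
3. Other reductases may dominate the signal. Subtract the rate remaining with 20 µM dicoumarol.

Today, seed astrocytes in growth medium, your mix and Neurobasal/B-27, plus LUHMES alone and co-cultures in the latter two, with vehicle and both drugs in triplicate. High, flat readings from astrocytes alone implicate the medium. Compare drug minus vehicle rates, since a constant background shrinks ratios but preserves differences. If only co-cultures lose that increase, suppression becomes plausible, and NQO1/GFAP staining can test it.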